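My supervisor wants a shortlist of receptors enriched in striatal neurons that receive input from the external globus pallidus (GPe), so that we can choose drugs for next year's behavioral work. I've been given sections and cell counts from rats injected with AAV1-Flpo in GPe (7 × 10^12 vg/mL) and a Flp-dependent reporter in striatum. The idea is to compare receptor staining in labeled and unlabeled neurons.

My shortlist could describe the wrong population if AAV1 traveled backward along striatal axons. Despite their abundance, this preparation apparently labels mostly recipients, but other groups' results vary, so I'll check first.

I'll stain for mu-opioid receptor and calculate matrix/(matrix + striosome) per rat from equal adjoining areas within the reporter field. My benchmarks will be traced VGAT-positive GPe boutons, which should favor matrix, and cells filled by FluoroGold from GPe, which should split evenly. If reporter cells lean strongly toward the boutons, I'll screen them as putative recipients. If they match FluoroGold, the shortlist waits.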